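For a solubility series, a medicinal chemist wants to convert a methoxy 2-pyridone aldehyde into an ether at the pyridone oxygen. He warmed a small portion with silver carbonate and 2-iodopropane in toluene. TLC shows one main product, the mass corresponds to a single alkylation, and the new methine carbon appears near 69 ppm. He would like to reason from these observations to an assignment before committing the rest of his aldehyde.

The assignment follows from how each observation arises.

1. Begin with the nucleophile. The deprotonated pyridone shares its charge between nitrogen and oxygen. If both attacks are irreversible and follow the same rate law, the product ratio is O:N = k(O)/k(N), where each k is the rate constant at that site.

2. Consider the conditions. Silver assists departure of the halide, and in a non-polar solvent it normally makes attack through oxygen the faster route.

3. Ask whether the electrophile fits that precedent. Chloromethyl ethyl ether may not: with methoxy pyridones it can give solely the N-isomer over silver carbonate, so one starts instead with diisopropylethylamine in DMF. Its oxocarbenium character and labile acetal products are possible explanations. Here the reagent is 2-iodopropane, a simple alkyl halide with neither feature. The ordinary prediction of O-alkylation therefore stands.

4. Interpret the mass and TLC. Attack at either site replaces one hydrogen with the same group, so the mass establishes single alkylation. One main spot suggests that one pathway dominated.

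5. Interpret the carbon shift. Oxygen deshields an attached carbon more than nitrogen does. An O-isopropyl methine is expected in the upper 60s to about 70 ppm, while its N-bound counterpart usually lies around 45–55 ppm. The signal at 69 ppm agrees with the prediction.

The product is thus the desired O-isopropyl ether, and he can keep his conditions. He should scale up with the same proportions and temperature, exclude light, and stir well enough to keep the silver carbonate suspended. When TLC shows that the pyridone is consumed, he should cool the mixture, filter through Celite, concentrate and purify on silica. A spectrum matching the first portion clears the batch for the solubility measurements.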